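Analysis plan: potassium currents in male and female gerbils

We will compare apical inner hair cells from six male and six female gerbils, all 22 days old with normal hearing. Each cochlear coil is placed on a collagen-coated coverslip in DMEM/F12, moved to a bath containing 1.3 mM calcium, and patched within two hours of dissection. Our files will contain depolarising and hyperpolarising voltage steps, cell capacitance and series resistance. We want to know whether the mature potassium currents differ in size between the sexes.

We will treat these recordings as representative of mature cells and compare the groups directly.

That reading would be unsafe after several days in culture. Gerbil inner hair cells stay recordable for at least eight days, but millimolar calcium closes most resting transducer channels, removing a depolarising current that maintains maturity. Fast BK current disappears by about day 5, and the immature inward rectifier reaches roughly 100 pA by day 8. Such cultures benefit from calcium buffered to about 40 µM. Our cells are recorded within two hours, far too soon for this regression, so we will keep the standard solutions.

The analysis will proceed as follows.

1. We will apply the same seal and series resistance criteria to all cells, with the analyst blind to sex.
2. We will estimate leak over a range with little voltage-dependent current, avoiding very negative potentials where real conductances would be subtracted.
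3. We will read the fast BK current, I_K,f, near −25 mV, 0.7–1 ms after a step from −84 mV. It should be in the nanoampere range.
4. We will obtain the delayed rectifier, I_K, by subtracting that early current from the current at about 160 ms at the same voltage. The late current alone would mix the two components.
5. We will measure the KCNQ4 current, I_K,n, as the peak minus the steady level of the deactivating inward current at −124 mV.
6. We will express each component both as an amplitude and divided by cell capacitance.
7. We will average cells within each animal, then report the difference between sexes with a 95% confidence interval, using the animal as the unit of replication.

If one group has less BK current at comparable recording quality, we will interpret that as a difference between the animals.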